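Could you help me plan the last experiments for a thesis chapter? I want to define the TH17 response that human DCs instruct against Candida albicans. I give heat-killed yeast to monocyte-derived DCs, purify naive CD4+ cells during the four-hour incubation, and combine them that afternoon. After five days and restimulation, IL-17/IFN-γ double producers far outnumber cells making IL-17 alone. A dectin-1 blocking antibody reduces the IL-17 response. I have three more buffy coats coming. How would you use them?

Use them to find out whether the phenotype survives longer DC priming, because it may reverse. After dectin-1 engagement, IFN-β must induce integrin β8 before αvβ8 and MMP14 can liberate active TGF-β, which limits IFN-γ co-production. The integrin takes roughly 8 h to appear and 16 h to peak. T cells arriving at four hours begin differentiating too soon, and the remaining days do not undo that. Additional donors on your current schedule would simply repeat the bias.

1. Make timing the central comparison. Divide each donor's DCs into unstimulated, 3 h and 48 h groups. Culture each 1:1 with naive CD4+ cells for five days before restimulating.
2. Put supernatants on TGF-β reporter cells at, for example, 3, 8, 16, 24 and 48 h, covering both moments when T cells enter. Acid treatment followed by ELISA gives only the total pool, which stays flat.
3. Supplement a set of short-primed cultures with active TGF-β1 at 20 ng/ml. Double producers should become a small minority if its absence is responsible.
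4. Treat a set of long-primed cultures with anti-TGF-β receptor II at 5 µg/ml. They should become the majority again.
5. Calculate double positives divided by all IL-17+ cells, and give overall IL-17+ frequency too. A steady total can conceal the switch.
6. In sorted IL-17+ cells, measure the pathogenic signature (IFNG, TBX21, IL1R1, CXCL3) and the non-pathogenic one (IL10, MAF, PTGDS). GM-CSF separates them less well, and no marker establishes disease potential.

If long priming leaves IFN-γ high, look for impaired type I interferon signaling or too much IFN-β. The latter also reduces total IL-17+ cells.

Support for this schedule is narrow, and 48 h is not a proven optimum, so check it against your reporter readings. Attach the priming time to every claim in the chapter, including those from your existing four-hour cultures.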